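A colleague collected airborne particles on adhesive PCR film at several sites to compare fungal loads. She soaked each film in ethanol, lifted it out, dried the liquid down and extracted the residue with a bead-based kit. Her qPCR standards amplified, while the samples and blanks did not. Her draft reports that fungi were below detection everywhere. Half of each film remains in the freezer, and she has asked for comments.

The film was removed before lysis, and no control passed through that step. An ethanol or acetone soak can yield no signal even from heavily loaded film. Whether spores stay stuck, residue is lost or glue upsets purification is unknown. Her standards show only that the PCR works, so the negatives cannot yet be interpreted.

She should extract the saved halves with the film inside the bead tube. Each 3 × 1 cm piece is bent edge to edge without flattening and placed in a PowerSoil Pro tube with 800 µL of lysis buffer. It gets two sets of beating at 4.5 m/s, each comprising three 45-second runs separated by 15 seconds and followed by ice. Purification then ends with elution in about 36 µL.

First, she should dry known spore loads onto unused film overnight and process them beside identical aliquots without film, plus blanks. The adhesive must remain intact, and the ratio of film to no-film copies should be around one. That expectation rests on limited evidence, so her own check should precede any claim of absence.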